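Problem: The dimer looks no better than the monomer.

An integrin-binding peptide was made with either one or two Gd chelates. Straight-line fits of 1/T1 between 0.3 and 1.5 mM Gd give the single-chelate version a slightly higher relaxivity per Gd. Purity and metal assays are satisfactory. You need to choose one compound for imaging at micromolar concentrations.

Calculate relaxivity sample by sample over a series widened to about 0.02–2.5 mM Gd. Subtract the buffer's 1/T1 from each sample's 1/T1 and divide by its Gd concentration, replicating blanks and dilute tubes. Keep the fitted slope only if these values are constant. If they rise, compare the dilute ends per molecule.

The monomer may cluster and tumble more slowly when concentrated, raising r1 as much as about twofold without obviously bending a short series. That can reverse the ranking. This explanation rests on sparse, indirect evidence, so test both probes.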